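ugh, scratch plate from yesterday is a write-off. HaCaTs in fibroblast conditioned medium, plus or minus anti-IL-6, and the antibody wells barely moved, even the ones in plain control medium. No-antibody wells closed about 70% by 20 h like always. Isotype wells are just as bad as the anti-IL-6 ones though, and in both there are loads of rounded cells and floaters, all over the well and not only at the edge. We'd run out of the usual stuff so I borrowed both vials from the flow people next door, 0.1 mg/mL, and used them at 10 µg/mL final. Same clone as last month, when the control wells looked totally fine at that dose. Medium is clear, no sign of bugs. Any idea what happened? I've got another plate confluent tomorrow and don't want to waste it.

My bet is sodium azide, since flow antibodies usually contain about 0.09%. Your 1:10 dilution would leave roughly 1.4 mM, enough to stall and round up cells with either antibody.

1. Check both labels or datasheets for azide or another preservative.
2. For tomorrow, borrow azide-free, low-endotoxin antibody and isotype, or pass both through PBS-equilibrated spin desalting columns twice, recheck the concentration and filter sterilise. Carrier BSA will inflate A280 readings.
3. Include untreated wells and a 10% PBS control. To confirm the cause, add spare wells with original versus desalted isotype, or matched azide alone.

If you can't get clean antibody in time, split the cells and reseed for when functional-grade stock arrives. Yesterday's plate says nothing about IL-6 either way.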